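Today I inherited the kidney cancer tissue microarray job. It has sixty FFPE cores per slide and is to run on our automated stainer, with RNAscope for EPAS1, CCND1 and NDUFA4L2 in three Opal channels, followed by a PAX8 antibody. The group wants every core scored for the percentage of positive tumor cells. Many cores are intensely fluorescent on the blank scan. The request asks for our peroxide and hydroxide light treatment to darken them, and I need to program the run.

It would be easiest to bleach before loading and let the instrument run overnight. But then alkali reaches the RNA before the probes do, which is the likely reason early bleaching spoils staining. I could end up scoring expressing cells as negative. Bleaching after unloading would put the Opals at risk. Automation changes neither problem.

So I need a break in the program after AMP3, ahead of the first HRP dispense, when the trees are built and should hold up. I will let the machine pretreat, hybridize and amplify, then take the slides out and rinse them in PBS. They get 30 minutes lying in a clear dish on the white lightbox, under fresh 4.5% hydrogen peroxide plus 24 mM NaOH in PBS. After thorough sterile deionized water and wash buffer rinses, I will reload for the three channels and PAX8.

I cannot assume this is lossless, since the evidence is only qualitative. I will first run PPIB and dapB on spare adjacent sections, bleached and unbleached, with matched scanner settings. I need less background, unchanged PPIB counts and clean dapB. If I lose spots, I will trim the bleach time.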